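Functions share parts, so an alteration aimed at one often damages another, and the intended target gets credit for both.

A geneticist who deletes a noncoding stretch of DNA may also delete signals that stop transcription. RNA then runs on into a neighbouring gene, possibly changing its measured expression and making the deleted stretch look like its regulator.

A modeller who shuffles a trained neural network's connection strengths means to erase learned wiring. Shuffling can also leave busy neurons short of inhibition, probably destabilising them, so the collapse in performance overstates what the wiring contributed.

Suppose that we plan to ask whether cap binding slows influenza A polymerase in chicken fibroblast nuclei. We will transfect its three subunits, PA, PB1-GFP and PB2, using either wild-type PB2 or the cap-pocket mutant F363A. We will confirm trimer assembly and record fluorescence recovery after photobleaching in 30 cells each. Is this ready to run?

One substitution carries the whole argument, as the deletion and the shuffle did. What it might remove unnoticed is a contact with a slow host partner, since such contacts largely set nuclear mobility. In human 293T cells, F363A assembles normally, yet loses most of its RNA polymerase II (Pol II) association and moves about four times faster, probably partly for that reason. If chicken cells behave similarly, we would wrongly assign the whole difference to cap binding.

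The plan therefore needs additions. Purify the complexes from the fibroblasts through tagged PB1, blot for endogenous serine-5-phosphorylated Pol II, and compare the amount per recovered complex. Include F404A, which keeps both Pol II binding and normal mobility in 293T cells. Because laboratories differ on whether it is defective, show that your construct has lost cap binding and cap-dependent transcription before interpreting a normal recovery curve.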